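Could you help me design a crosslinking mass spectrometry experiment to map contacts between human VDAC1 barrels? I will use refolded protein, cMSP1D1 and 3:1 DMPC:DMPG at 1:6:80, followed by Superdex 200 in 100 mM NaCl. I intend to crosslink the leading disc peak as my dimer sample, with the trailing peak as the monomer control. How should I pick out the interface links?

Swap your samples first, or you will be seeking an interface in discs with one barrel. Under your conditions, the leading peak carries one VDAC1 and the trailing peak carries two. Elution volume is no count: mostly single-barrel discs in the shorter cMSP1D1ΔH5 land near that trailing position too.

Collect the peaks individually and count their barrels by cryo-EM at around 7 Å. Then crosslink both at equal VDAC1 concentration, with identical reagent and timing. Take links enriched in the trailing peak as your candidate contacts between barrels.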